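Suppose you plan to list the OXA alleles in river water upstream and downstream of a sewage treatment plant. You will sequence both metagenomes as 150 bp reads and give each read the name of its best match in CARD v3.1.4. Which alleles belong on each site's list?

**How do the names arise?** Short reads often match nearly identical references equally, but only one name is kept, so one gene can acquire several.

**Would OXA-33 and OXA-140 mean two genes?** Not necessarily. Both entries are shortened OXA-4 copies and can dominate where assembly yields OXA-4. If tie-breaking favours them, that would explain their lead.

**What should you list?** Trace short entries to full-length alleles and assemble each sample. Tracing alone might mislead, so try merging only if simulated OXA-4 reads produce those labels and its relatives' reads do not. List alleles supported by complete genes or distinguishing reads, and otherwise list the family.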